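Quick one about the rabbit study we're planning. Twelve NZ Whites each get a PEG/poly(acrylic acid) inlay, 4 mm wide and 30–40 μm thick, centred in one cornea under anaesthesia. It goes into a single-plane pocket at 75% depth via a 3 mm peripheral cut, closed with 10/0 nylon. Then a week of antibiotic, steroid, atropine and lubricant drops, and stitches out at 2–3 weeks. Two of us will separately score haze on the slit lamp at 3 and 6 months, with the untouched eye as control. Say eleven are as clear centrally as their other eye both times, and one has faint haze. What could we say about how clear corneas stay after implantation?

You could say that implanted corneas usually stay centrally clear through six months in rabbits: 11 of 12, or about 92%, with only faint haze in the other. With twelve animals that rate is loose, with a 95% interval of roughly 62–100%.

Could scarring from the surgery muddy that, given the untouched controls? Not really. The cut and stitches are peripheral, away from where you're scoring, and a deep single-plane pocket generally heals with little haze by three months. Besides, surgery could only add haze, so those eleven stayed clear through both the operation and the inlay. The one faint haze counts as haze after implantation, whichever of the two caused it.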